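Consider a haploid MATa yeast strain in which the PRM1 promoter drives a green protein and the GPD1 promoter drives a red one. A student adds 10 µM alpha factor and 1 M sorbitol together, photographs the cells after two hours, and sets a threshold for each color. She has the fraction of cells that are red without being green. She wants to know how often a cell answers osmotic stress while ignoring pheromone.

The photographs contain living and dead cells. Let d be the dead fraction, p the probability that a living cell is red-only, and q the same probability for a dead cell. The observed fraction is

R = (1 − d)p + dq.

She wants p, and reading R as p introduces an error of

R − p = d(q − p).

Dead cells stop making green reporter and can acquire spurious red fluorescence, so q may be large. Even if p is zero, R can approach d.

The most effective remedy is therefore to shrink d, which depends on the osmolyte. With this much pheromone, d is around 1/3 in 1 M sorbitol, despite sorbitol being well tolerated alone. In 0.75 M KCl it is around 0.06, making the largest possible false group about five times smaller. This leads to the following procedure.

1. Reduce d by using KCl. Make normal-strength synthetic complete medium with 20 µM alpha factor and 1.5 M KCl (1.12 g per 10 mL), and add one volume to one volume of log-phase cells.
2. Measure d, because those estimates reflect a single strain background and an unexplained effect. Apply 0.01% methylene blue to samples at time zero, two hours, and the final time point. Over several hundred cells, d = blue/total.
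3. Do this with neither stimulus, each separately, and both. If the combined two-hour value is well above 0.06, let those controls indicate which dose to reduce.
4. Check for spurious color by giving cells without reporters the same treatment.
5. Remove the dq term by rejecting dead cells without reference to reporter color. Calculate p = living red-only cells/all living cells, and report the rejected fraction.
6. Track p for about three hours, because a living cell whose mating response is merely delayed can also be temporarily red-only.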